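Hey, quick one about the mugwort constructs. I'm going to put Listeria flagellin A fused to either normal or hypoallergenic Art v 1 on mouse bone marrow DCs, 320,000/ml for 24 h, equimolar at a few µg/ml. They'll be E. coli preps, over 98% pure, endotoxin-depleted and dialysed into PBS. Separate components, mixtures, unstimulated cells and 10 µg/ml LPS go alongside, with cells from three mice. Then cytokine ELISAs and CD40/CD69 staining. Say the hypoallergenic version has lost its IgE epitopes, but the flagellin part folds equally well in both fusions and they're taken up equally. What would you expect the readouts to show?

I'd expect the two fusions to look essentially the same, with both activating the DCs and probably doing so more strongly than flagellin alone or the matching mixtures.

The hypoallergenic change removes what IgE recognises, and your cultures contain no allergen-specific IgE to register that loss. The stimulus comes from the flagellin, so with equal folding, uptake and molar dose, the cells receive much the same signal from either construct.

For both fusions, look for increased CD40 and CD69 and clear IL-6 secretion, probably with TNF-α, IL-1β, some IL-12 and IL-10. Either allergen alone should stay near the unstimulated baseline. Free flagellin may be fairly modest, since mouse bone marrow DCs express little TLR5, and the mixtures should resemble it. Flagellin fusions often do better because linkage can promote clustering and uptake, though I wouldn't predict the size of that advantage. LPS should give strong activation, but its cytokine balance may differ.

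Could the preps kill enough cells to skew the comparison? It's unlikely. A few µg/ml of fusion is roughly 50 to 100 nM, an ordinary stimulation dose, and these are clean proteins in PBS, with no pore-forming activity and with small-molecule carryover dialysed away. Flagellin can trigger inflammasome-dependent death, but that requires it to reach the cytosol, which is inefficient when you simply add it to the medium. Any modest loss would also be shared by the two fusions, given their identical flagellin and equal uptake.

Compare the constructs within each mouse, and expect any gap between them to be small beside the increase over unstimulated cells. That result would mean you've removed the IgE epitopes while keeping the fusion's ability to activate DCs.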